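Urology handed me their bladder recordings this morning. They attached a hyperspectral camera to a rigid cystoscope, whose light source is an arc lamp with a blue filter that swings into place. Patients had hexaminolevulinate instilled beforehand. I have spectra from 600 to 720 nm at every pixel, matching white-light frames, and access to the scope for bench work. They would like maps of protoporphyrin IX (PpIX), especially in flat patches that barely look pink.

What lies under the peak? Mucosal autofluorescence declines toward the red, so my instinct is to demand a declining baseline. But this source makes white light, just as a surgical microscope's does. Whatever red escapes the filter will bounce off the wet bladder wall, and dark subtraction and response calibration won't remove it. That contribution can rise enough to reverse the tilt in some pixels. So I must leave the slope's sign open.

My model will be a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, with nonnegative amplitudes for PpIX and its photoproducts Pₖ, and no bounds on either b. If I forbade an upward tilt, the misfit would inflate my errors and probably pull a down, since the main peak sits toward the short end. That is only reasoning, so I'll spike blank spectra numerically and compare recovery.

Is a line enough? Nobody has shown it to be best. I'll look at residuals from PpIX-free phantoms, healthy mucosa and shiny spots, and bring in curvature or a recorded leakage spectrum only if a pattern remains.

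Which pixels should I color? Blood changes the detection limit too much for one concentration threshold. I'll take a's variance from s²(AᵀA)⁻¹, with A my design matrix and s² the residual variance, and calculate its 99.99% confidence half-width h. Opacity becomes max(0, 1 − h/a), with zero amplitudes left transparent.

If they want concentrations, I'll divide fluorescence by Rx·Rm^p, where Rx is calibrated reflectance at 465–485 nm and Rm at 625–645 nm. This scope needs its own exponent, correction limits and scale from phantoms of varied absorption and scattering. I won't trust that below roughly 1% blood.

Finally, I'll run dilutions beside matched blanks, insist on contrast-to-noise above three, and compare with a contact probe. Whether a colored patch is cancer remains a question for pathology.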